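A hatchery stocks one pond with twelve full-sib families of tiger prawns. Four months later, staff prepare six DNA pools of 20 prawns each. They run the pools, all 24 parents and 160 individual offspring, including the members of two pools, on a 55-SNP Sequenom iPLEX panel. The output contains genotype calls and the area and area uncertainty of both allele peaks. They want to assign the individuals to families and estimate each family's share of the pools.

**Question 1. How should the peaks become an allelic proportion, and why are raw areas a poor choice?**

Subtract the uncertainties first, for every sample: x = area_A − uncertainty_A and y = area_B − uncertainty_B. Treat x + y below about 3 as missing, tuning this limit on uncalled assays and retaining those with adequate signal. Replace remaining negatives with zero, then calculate p = atan2(y, x)/(π/2) in radians.

Raw areas often include a small signal for an absent allele. A false area of 3 beside a real 15 moves p by about 0.13. Subtraction can remove much of this homozygote scatter with little effect on heterozygotes. Its downstream benefit is untested, and its effect on clusters should be checked by plotting sqrt(x² + y²) against p both ways.

**Question 2. How are individual prawns assigned?**

At each SNP, estimate the mean and standard deviation of p for each genotype from all called individuals. Evaluate the three normal densities at a prawn's p, divide each by their sum, and use these probabilities in the parentage likelihood. Repeat with a 1% genotype error rate, because narrow clusters can let one conflict change the family. Neither model is established as better, but allow for error if heterozygotes sometimes lose a peak.

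**Question 3. Suppose one SNP has genotype means of 0.04, 0.50 and 0.78, and a pool reads 0.64. What is its frequency, and how do family shares follow?**

Interpolate between the means, which represent 0, 0.5 and 1, clamping outside them. The pool lies halfway from AB to BB, so its frequency is 0.75. A heterozygote-only correction would find no imbalance and wrongly leave 0.64.

Check frequencies against the typed members, especially for rare alleles that subtraction might erase. Then regress pool frequencies on parental mean frequencies by nonnegative least squares, weighting each SNP by the squared Welch t-statistic between the clusters bracketing the pool. Rescale the shares to total one, and regard them as rough with so few SNPs.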